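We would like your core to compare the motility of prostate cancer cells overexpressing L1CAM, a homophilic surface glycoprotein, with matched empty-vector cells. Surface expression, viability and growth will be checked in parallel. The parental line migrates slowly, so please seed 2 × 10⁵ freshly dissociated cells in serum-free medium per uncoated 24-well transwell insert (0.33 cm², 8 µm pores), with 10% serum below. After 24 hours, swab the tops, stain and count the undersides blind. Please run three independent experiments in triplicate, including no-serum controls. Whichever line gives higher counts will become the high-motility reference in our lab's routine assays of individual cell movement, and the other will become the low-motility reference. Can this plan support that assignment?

Let's see what could change the number of cells underneath. Growth or death could over 24 hours, but you're checking both, along with surface expression. The no-serum wells show how much passage depends on serum, and blind counts across three experiments take care of scoring bias and repeatability.

Now, what do the cells encounter on top? We're putting 200,000 on 0.33 cm², which leaves about 165 µm² each. A rounded cell 15 to 20 µm across covers roughly 175 to 315 µm², so they'll be touching or piled up as soon as they settle. Fresh dissociation won't keep them apart for a day.

Would that affect both lines equally? We can't assume so, because L1CAM binds L1CAM on neighboring cells. The overexpressers could hold one another in clusters that struggle to enter an 8 µm pore, even if each cell moves faster alone. Or contact could trigger L1CAM signaling and boost a movement that isolated cells wouldn't show. Either effect could repeat beautifully, and the no-serum wells wouldn't expose it, since they're just as crowded. So the ranking could differ from the one you need for individual cells, or even reverse.

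We could seed far fewer, but with a slow line that risks very low counts, and we still wouldn't see whether the cells had clustered before crossing. Watching them separately would answer your question more directly.

So I wouldn't assign the references from this transwell plan. Let's plate both lines sparsely, on the substrate and in the medium of your routine assays, and track cells by time-lapse while they're free of contact. We'll keep the three independent experiments and blind analysis, and name the high and low references only if their speeds separate consistently.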